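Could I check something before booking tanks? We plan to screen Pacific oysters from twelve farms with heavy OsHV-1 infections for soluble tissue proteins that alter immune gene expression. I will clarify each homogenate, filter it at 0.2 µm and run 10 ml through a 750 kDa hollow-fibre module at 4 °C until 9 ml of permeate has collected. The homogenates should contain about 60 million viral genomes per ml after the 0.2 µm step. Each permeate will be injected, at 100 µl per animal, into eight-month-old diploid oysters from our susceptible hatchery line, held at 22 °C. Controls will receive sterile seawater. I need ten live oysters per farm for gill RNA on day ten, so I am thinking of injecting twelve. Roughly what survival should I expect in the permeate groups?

Should I expect nearly all the oysters to survive? I would if the permeate were free of virus. OsHV-1 can pass a 0.2 µm filter, but its capsid is over 100 nm across, so a 750 kDa membrane should retain most of it.

Is most enough? A nominal cutoff does not guarantee virus removal, because pores vary and fibres or seals can leak. Without retention, each injection would contain 60 million × 0.1 ml = 6 million genomes. An illustrative 99.9% removal leaves 6 million × 0.001 = 6,000. Reducing 10 ml to 1 ml also concentrates the retained virus about tenfold, increasing the challenge to the membrane.

Would anything protect the animals from that remainder? Not every genome is infectious, but a small viable dose can multiply. Processing at 4 °C preserves infectivity, injection bypasses external barriers, and young susceptible oysters at 22 °C are ideal hosts. One infected animal could expose its tankmates well before day ten.

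Could I simply inject more? Twelve allows only 12 − 10 = 2 deaths, but extra animals would not rescue the interpretation. Infection could alter immune genes just as an active protein would, and survivors would be a selected group. Seawater controls cannot separate those explanations.

What survival would I plan for? I would allow for fewer than half surviving in any group receiving infectious permeate, with deaths mainly in the first week and controls staying near full survival. I consider carryover a serious risk, although I cannot say how many permeates would be affected.

I would hold the full booking and first run a ten-day pilot with the highest-load preparations in separate tanks, using OsHV-1 qPCR on the permeates and on recipients sampled around day two or at death. Twelve per farm is reasonable only if survival is high and there is no viral replication.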